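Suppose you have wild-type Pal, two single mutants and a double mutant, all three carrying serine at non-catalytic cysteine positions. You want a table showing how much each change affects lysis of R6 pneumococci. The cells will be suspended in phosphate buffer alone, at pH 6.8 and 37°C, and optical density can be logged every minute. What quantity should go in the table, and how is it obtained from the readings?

Most people would take the slope over the first few minutes and divide it by the wild-type slope. That works if every enzyme begins clearing cells immediately, as wild-type Pal does. Without reductant, however, these mutants cause little lysis for an hour or more, and then turbidity falls rapidly. Their early slopes are near zero, even though at least one such mutant kills about as well as wild type by three hours.

The reader sees cells bursting, which is a step removed from bonds being cut. The delay may be the time needed to penetrate the wall and accumulate enough cuts, or late lysis may partly reflect cells weakening or digesting their own walls. In either case the curve has a waiting period and a fall, and the procedure follows from that shape.

1. The wait depends on dose and buffer, so hold both constant. Use 5 μg/ml for every protein.

2. The fall can only be measured if it is recorded. Run for three hours, which works for these mutants.

3. Untreated cells lose turbidity too, so record enzyme-free cells for the whole period and correct for their decay. Look at the raw curves as well, because correction can distort final values.

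4. A plateau, a fall and a second plateau make a sigmoid. Fit each completed curve to the Boltzmann form:

   OD(t) = bottom + (top − bottom)/(1 + exp((t − t½)/w))

   Here t½ is the midpoint time and w is the width parameter.

5. Differentiating shows that the fall is steepest at t½, where the maximal rate is (top − bottom)/(4w).

6. At that rate, half the total fall takes 2w. The tangent therefore leaves the top plateau at t½ − 2w, which gives the lag.

7. If you also need killing, count viable cells against controls sampled at the same times.

A three-hour endpoint alone would erase the delay that distinguishes mutant from wild type. Give the table one column for lag and another for maximal rate, and enter any curve that never leaves the control as no lysis within three hours at 5 μg/ml.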